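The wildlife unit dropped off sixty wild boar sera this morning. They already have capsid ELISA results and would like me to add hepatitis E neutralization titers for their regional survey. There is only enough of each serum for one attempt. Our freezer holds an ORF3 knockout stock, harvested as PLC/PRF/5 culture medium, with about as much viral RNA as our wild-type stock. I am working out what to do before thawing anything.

That abundant RNA probably sits in enveloped particles. PLC/PRF/5 cells supply a membrane even without ORF3, so positive boar sera could read as negative. I need the usual wild-type preparation: 1% sodium deoxycholate for 2 hours at 37°C, followed by 50 kDa ultrafiltration. I will titrate the retained virus by focus formation and check processed blank medium for toxicity. Since this behavior is not established across strains, I will spend control sera first, looking for a known positive to neutralize treated virus while leaving mock-treated virus largely unaffected.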